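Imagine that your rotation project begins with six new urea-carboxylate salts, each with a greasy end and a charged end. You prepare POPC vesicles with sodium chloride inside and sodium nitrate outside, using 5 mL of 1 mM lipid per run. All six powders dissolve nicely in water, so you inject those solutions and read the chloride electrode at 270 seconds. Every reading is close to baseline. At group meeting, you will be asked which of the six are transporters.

Use DMSO stocks by default, and rerun all six before you answer. Dissolving nicely doesn't guarantee delivery: self-associating salts that transport from DMSO can leave the electrode silent when they come from plain water. Inject 100 µL at 5 mM, which gives you 10 mol%, and work upward until DMSO alone causes leakage. Now, this rule rests on limited, conflicting evidence. Switch to a pH-gradient readout and some of these salts are about equally potent from 95:5 water/ethanol, for reasons nobody has established. Run your own solvent comparison at matched doses, and put the stock solvent and concentration on your slide.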